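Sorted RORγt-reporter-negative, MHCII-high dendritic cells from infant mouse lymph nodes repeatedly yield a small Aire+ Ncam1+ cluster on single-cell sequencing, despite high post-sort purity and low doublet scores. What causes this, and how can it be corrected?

These are most likely Thetis cells, specifically TC I, falling into your reporter-negative gate. TC I are MHCII-high, express Aire and Ncam1, and overlap with the populations called Janus cells or RORγt+ extrathymic Aire-expressing cells. Thetis cells are especially abundant around two weeks of age, and TC I express so little RORγt that up to half can be reporter-negative in mesenteric nodes at that age. Post-sort purity only shows that cells match your gate, and real single cells will pass doublet filters.

The next possibility is mature CCR7+ dendritic cells, which can express Aire, although Ncam1 fits less well. If you pool ungenotyped pups, also check for a noncarrier, whose Thetis cells would all sort as negative.

The quickest test is to map your existing data to a Thetis reference, alongside migratory dendritic cells. A match to TC I supports Thetis identity, while a poor match with strong Fscn1 and Ccl22 favors dendritic cells. Missing Rorc or Prdm16 doesn't exclude TC I, where both are low or absent, and don't rely on Ccr7 or Zbtb46, which both cell types can express. Then stain an aliquot of sorted cells for NCAM1 and intracellular Aire.

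To correct the sort, add NCAM1 on a bright fluorophore and exclude positive cells, using a fluorescence-minus-one control and checking that your digest preserves the epitope. Tightening the reporter gate won't be enough, and RORγt antibody staining or fate mapping is unlikely to help, since expression is too weak or brief to label most of these cells. On the next run, index sort a plate of the excluded NCAM1+ cells to confirm their identity. NCAM1 mainly removes TC I, so keep the reporter gate for the other Thetis subsets. Set its boundary on MHCII-high cells from an identically processed wild-type pup, and sort comfortably below it.

Your existing data are still usable if you annotate the cluster separately and omit it from dendritic cell comparisons. Physical removal matters most for functional assays, where a few contaminating antigen-presenting cells could affect the result.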